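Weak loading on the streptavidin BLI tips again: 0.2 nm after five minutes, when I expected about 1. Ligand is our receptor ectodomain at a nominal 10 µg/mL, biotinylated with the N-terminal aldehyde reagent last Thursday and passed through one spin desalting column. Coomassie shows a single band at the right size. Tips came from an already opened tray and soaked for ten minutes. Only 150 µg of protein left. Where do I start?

Start with leftover biotin reagent. These reactions use a large excess, and one spin column can leave enough to outcompete your protein for streptavidin.

To check, dip a poorly loaded tip and a fresh one from the same tray into any biotinylated protein known to load well.

- If only the fresh tip loads, free biotin is blocking the sites. Pass about 50 µg of your ligand through two more fresh desalting columns sized for the volume, then retest.
- If both load, your ligand is probably underlabeled or too dilute. Measure A280 after cleanup, and run 1 to 2 µg with excess streptavidin on a gel without boiling. The shifted fraction estimates biotinylation, which your single band cannot show.
- If neither loads, open a new tray. Your ten-minute soak was fine.

Poor labeling could mean a blocked N-terminus, as secreted proteins starting with glutamine often form pyroglutamate. If the reagent is a 2-PCA, proline at position two also prevents stable labeling, and the adduct slowly reverses, so freeze aliquots after cleanup.

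As a fallback, label 30 to 50 µg with two to three equivalents of NHS-PEG4-biotin in PBS for 30 minutes at room temperature and desalt twice. Each 200 µL well takes only 2 µg, so you have enough. Avoid raising the loading concentration before cleanup, because free biotin rises with it.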